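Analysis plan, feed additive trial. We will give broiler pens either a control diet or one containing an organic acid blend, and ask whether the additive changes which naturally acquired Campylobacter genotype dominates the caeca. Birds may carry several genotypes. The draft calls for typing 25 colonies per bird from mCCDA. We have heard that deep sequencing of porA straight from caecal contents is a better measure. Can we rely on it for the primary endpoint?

Colony counts reflect which cells grow and which colonies get picked, as well as what the bird carried. In mixed caecal samples, dozens of picks often miss abundant genotypes present on the same plate, and the sole genotype picked can account for only a fifth of direct reads. Picks could therefore hide a diet effect or assign it to the wrong genotype.

Direct sequencing does detect the abundant types that picks miss, and it is the measure to use for abundance. Its percentages need not be exact: the disagreement may arise from unequal growth on agar, with perhaps some contribution from uneven amplification.

We will bead-beat caecal contents, dilute the DNA 1:10 and amplify the porA short variable region in triplicate with a high-fidelity polymerase. After deep sequencing, we will discard chimeras, sequences with stop codons and variants with ten or fewer reads overall, then equalise depth. Sequencing all the growth from a parallel plate will show what is cultured.

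The primary endpoint will be genotype proportions in direct reads, compared between diets with the pen as the experimental unit.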